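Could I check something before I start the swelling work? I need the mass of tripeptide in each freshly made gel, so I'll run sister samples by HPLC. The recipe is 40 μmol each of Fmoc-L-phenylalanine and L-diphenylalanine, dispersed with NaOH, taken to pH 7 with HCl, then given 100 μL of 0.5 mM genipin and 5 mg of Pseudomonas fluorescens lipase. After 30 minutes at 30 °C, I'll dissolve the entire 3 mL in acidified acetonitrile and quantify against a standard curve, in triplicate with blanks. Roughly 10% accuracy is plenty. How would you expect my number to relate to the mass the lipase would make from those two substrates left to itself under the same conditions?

The one ingredient beyond the enzyme and its substrates that could interfere is genipin. It reacts with primary amines, so it could consume diphenylalanine or modify the lipase, and the question is whether there is enough to matter. Your 100 μL of 0.5 mM contains 50 nmol, against 40,000 nmol of dipeptide. Even if it all reacted, it would remove roughly 0.1 to 0.3% of that substrate, allowing for one or two amines per genipin.

Could it disable the enzyme instead? It is only about 17 μM in the mixture, and the dipeptide supplies far more amino groups than 5 mg of lipase does. Genipin also generally takes hours to react at neutral pH, so very little enzyme will be touched in 30 minutes at 30 °C. Dissolving the whole sample then stops the synthesis and recovers the tripeptide whether or not it has assembled into fibres.

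I would expect your number to match the mass the lipase would make from the two substrates alone, well within your 10% tolerance.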